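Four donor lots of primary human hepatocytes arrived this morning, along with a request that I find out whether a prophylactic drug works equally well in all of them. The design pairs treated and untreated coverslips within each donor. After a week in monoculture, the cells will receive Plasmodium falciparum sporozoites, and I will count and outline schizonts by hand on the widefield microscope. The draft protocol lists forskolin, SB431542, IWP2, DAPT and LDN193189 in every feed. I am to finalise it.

The customary move is to put every donor in that cocktail so that all stay differentiated, but good differentiation does not ensure good parasite development. I would probably have fewer and smaller schizonts to measure than with B27 medium alone. Three of the compounds help individually, and nobody has established why the full set disappoints.

Before the drug comparison, then, I will divide each lot among several media. The foundation will be Williams' E with B27 and no serum. It postpones the early loss of permissiveness by around a week, which simply omitting serum would not achieve. One set of coverslips gets nothing more. A second gets SB431542 at 10 µM, mainly for counts and MSP1 expression. A third gets DAPT at 5 µM, for counts and size. A fourth gets IWP2 at 0.5 µM, for size, DNA content and MSP1. Neither forskolin nor LDN193189 has enough benefit to merit its own set.

If I want a mixture, it has to win twice, against the foundation and against its best constituent, within one donor and one batch of sporozoites. Smaller combinations are untested, so I cannot assume that even a pair will work. The case against the cocktail rests largely on day-five observations, and I can check it by the same comparison.

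Additives go in one day after seeding, with fresh medium daily, and go back on after the three-hour inoculation. Switching to conventional serum medium then would erase the IWP2 benefit.

I will fix coverslips five and seven days after infection, recording number, HSP70 area, DAPI and MSP1 separately, plus host nuclei in case cells detach. I will outline roughly 100 schizonts per coverslip and compare medians over three or more independent experiments. Extra coverslips with 3 µM CHIR99021 will test Wnt dependence, and should show smaller day-five schizonts in unchanged numbers. Then I can write the medium into the protocol.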